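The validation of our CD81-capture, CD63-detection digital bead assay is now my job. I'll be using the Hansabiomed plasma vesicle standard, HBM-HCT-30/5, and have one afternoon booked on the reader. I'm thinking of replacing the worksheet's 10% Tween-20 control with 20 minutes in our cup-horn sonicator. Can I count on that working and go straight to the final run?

A rushed run could record a flat sonicated reading as proof of vesicles when I'd only damaged the epitopes. Staying with the worksheet could mislead me the opposite way, because Tween-20 can lift this standard's signal, and I'd end up labeling real signal nonspecific.

So no, I can't count on it. Twenty minutes can take this very material to near background, but the measurements are few and weren't made with our sonicator. Whether sonication separates the markers onto tiny fragments or just spoils them is unresolved.

The afternoon should go to a pilot. From one vial, I'll prepare an untreated reference, chilled 5- and 20-minute sonications, and Tween-20 at 1%, 5% and 15%. Inputs will be identical and replicated, with each detergent level carried through its blanks and calibrators. Anything reading near blank gets individual CD81 and CD63 assays.

If sonication costs me an antigen or leaves signal, I'll try retuning it first. I'll book the final run when a treatment removes the paired signal and both individual assays stay positive.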